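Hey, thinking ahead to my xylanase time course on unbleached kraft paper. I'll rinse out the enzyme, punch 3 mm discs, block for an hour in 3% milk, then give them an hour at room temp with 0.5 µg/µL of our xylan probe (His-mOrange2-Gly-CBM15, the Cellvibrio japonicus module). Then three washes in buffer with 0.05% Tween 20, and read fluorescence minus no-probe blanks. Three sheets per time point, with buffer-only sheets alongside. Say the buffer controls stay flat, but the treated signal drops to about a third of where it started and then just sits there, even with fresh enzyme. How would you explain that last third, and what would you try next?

The last third is most likely xylan that the probe can bind but the enzyme can't cut, plus some probe sticking nonspecifically to the paper. I'd measure that background first, then try a different enzyme.

Fresh enzyme makes no difference, so this isn't simply lost activity. A xylanase has to seat several backbone residues correctly in its cleft, and xylan that is packed against cellulose, associated with lignin, or carrying methylglucuronic or hexenuronic acid can resist that while still offering the probe a foothold. Unbleached kraft also contains lignin that adsorbs protein. Milk and Tween reduce this, but no-probe blanks only subtract the paper's own fluorescence.

Could the single glycine linker let mOrange2 crowd the binding site? To explain the plateau, it would have to make the probe recognize something else, whereas crowding would mostly weaken binding on every disc alike. Losing two thirds of the signal specifically with xylanase is good evidence that the fusion recognizes xylan, so I'd keep the construct.

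Stain plateau discs with equimolar His-mOrange2 alone, and with probe preincubated with excess soluble xylan. If both give nearly the plateau signal, the remainder is mostly background. If both are low, it points to resistant xylan. In that case, try a GH10 xylanase if yours is a GH11, since it cuts closer to substitutions, and separately try mannanase followed by xylanase. A further drop would suggest substitution or shielding by glucomannan, respectively.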